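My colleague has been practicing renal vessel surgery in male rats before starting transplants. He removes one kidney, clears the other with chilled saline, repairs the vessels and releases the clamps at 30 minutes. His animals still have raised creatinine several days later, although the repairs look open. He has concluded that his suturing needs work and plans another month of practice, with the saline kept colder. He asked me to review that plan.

The usual approach treats any cold flush as protective and blames poor function on the surgeon, but that overlooks injury from the saline itself. A warm, blood-filled rat kidney tolerates half an hour fairly well, with creatinine falling by day 3. After cold saline, dysfunction and necrosis can last through day 5. More ice is unlikely to help, since saline does comparable damage at 4 and 15 °C.

He should first compare saline with histidine-tryptophan-ketoglutarate preservation solution, both at 4 °C, under identical surgery. The preservation solution should cause less injury and does best at that temperature. He also needs shams, a clamp-only group and a group with vessel repair but no flush, all ischemic groups lasting 30 minutes.

He should measure creatinine and urea before surgery and on days 1, 3 and 5, with histology on those postoperative days. Improvement after changing fluid implicates saline, while poor recovery after repair alone implicates the surgery. This check matters because the evidence is narrow, excludes actual transplants and is inconsistent across laboratories.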